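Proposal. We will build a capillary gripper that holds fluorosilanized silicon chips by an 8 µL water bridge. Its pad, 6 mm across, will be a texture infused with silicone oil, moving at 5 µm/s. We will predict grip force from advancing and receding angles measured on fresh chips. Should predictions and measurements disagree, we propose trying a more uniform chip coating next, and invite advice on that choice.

Review. The bridge joins a lubricated surface to one characterized only when clean. Lubricant can creep over a connecting liquid, and where it only partly wets the far surface, it probably collects in a rim that holds the liquid's edge back.

Here the pad is the source and the chip the recipient. The fresh angles could therefore understate the chip's angle range, and a sound coating would be blamed for the faulty prediction.

Transferred oil need not lubricate a hydrophobic solid. On methylated glass with glycerol–water, it roughly doubles the range and removes the advancing and receding plateaus, while the infused end does nearly all the sliding. For these chips that is only a suspicion, so test it before recoating. Cycle a sessile drop's volume on a chip before and after oil reaches it, looking for a wider range. Dye the pad's oil to confirm transfer, and record angle and radius at each end. If the chip's edge holds while its angle sweeps, calculate force from the measured shape and a pendant-drop tension for oil-cloaked water.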